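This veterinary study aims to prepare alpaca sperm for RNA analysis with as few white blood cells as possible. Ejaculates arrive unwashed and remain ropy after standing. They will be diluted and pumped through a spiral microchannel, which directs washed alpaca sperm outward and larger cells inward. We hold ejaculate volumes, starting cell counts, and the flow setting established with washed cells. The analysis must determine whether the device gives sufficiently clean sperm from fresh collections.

A hasty report would treat good sperm recovery as proof of separation, or reject the chip after one dirty run. In viscous semen, the leukocyte-sized stream can move to the sperm outlet despite heavy dilution, while sperm focus normally. The first one or two passes mainly condition the fluid, possibly by clearing gel-like material from the inner wall, and later passes purify. The evidence is limited and bead-based, so its application to alpacas must be checked as follows.

1. We will record dripping thread length, provisionally grading up to 2 cm as low viscosity, 2-4 cm as intermediate, and over 4 cm as high. Both upper grades are at risk.
2. We will dilute about 50-fold and spike test portions with fluorescent 10-µm beads for leukocytes and 6-µm beads for sperm, checking that these tracers suit alpaca cells.
3. We will allow for the volume halving at each pass. A 50 mL input leaves about 3 mL after four, which must exceed the dead volume, including that added by any parallel chips.
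4. We will begin with four passes at the washed-cell flow setting, recirculating the outer output and discarding the inner.
5. After every pass, we will count sperm and beads and image the large-bead stream, looking for its return to the inner wall.
6. We will calculate each retained fraction, c, as large beads in the outer output divided by large beads entering that pass. Cumulative carryover is c1 × c2 × … × cn. We will not extrapolate from c1, because c should fall sharply once focusing recovers.
7. We will stop at the purity required for RNA work, verified by counting stained leukocytes. If focusing never recovers, we will dilute further or prewash.

Sperm recovery will be reported separately, with no claim of selection for motility or viability.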